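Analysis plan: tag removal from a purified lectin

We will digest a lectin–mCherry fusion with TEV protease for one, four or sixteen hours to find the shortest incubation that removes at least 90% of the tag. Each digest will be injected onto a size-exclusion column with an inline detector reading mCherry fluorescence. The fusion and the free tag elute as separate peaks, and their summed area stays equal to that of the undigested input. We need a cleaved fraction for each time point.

We will calculate cleavage as P/(P + U), where P is the free mCherry peak area and U is the fusion peak area. On an anti-mCherry Western blot, this ratio can be several times too low, because the released tag may give much less signal per molecule than the fusion. Here both species are read in solution, without transfer or antibody, and the constant total area shows that cutting loses no signal. The ratio therefore needs no correction, and we will choose the earliest time at which it reaches 0.90.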